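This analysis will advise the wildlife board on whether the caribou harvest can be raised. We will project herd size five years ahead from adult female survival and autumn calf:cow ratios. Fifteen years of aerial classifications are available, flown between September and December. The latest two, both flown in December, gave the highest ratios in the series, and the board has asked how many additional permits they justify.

December ratios can exceed earlier ones despite continuing deaths, possibly because mothers become easier to find. Used unadjusted, they could suggest a surge in recruitment and prompt overharvest. Since this effect is poorly established, we will estimate it here, regressing ratio on survey day and year, separately for growth and decline. Each input will become observed ratio − daily slope × (survey day − reference day), using one mid-autumn reference. Projections will incorporate sampling error and both confidence limits of the slope. We will recommend extra permits only if they remain supportable throughout.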